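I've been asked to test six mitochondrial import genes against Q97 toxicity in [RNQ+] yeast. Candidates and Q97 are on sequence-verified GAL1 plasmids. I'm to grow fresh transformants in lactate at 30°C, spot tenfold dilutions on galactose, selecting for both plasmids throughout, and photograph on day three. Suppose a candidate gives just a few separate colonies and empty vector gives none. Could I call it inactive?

Plasmid loss is the usual worry, but continuous selection covers that.

I'm less happy that the damage and the defence start on the same signal. If damage is quick and protection takes time, most cells are lost before even a good defence can work. Here Q97 aggregates in nearly all expressing cells within about six hours, while the candidate is only getting started. A real suppressor might save a handful of cells, which I would mistake for spontaneous escapers.

So no, I couldn't. Spotted straight from lactate, even Hsp104 can give only scattered colonies, yet it rescues uniformly after a night in galactose, while inactive genes still fail. Probably Rnq1 seeds are gradually lost and the protected cells grow out.

I'll add an Hsp104 control and split each culture, putting half in selective 2% galactose overnight and keeping half in lactate. Then I'll equalize densities and spot both sets on galactose and glucose. Hits will come mainly from uniform growth beyond empty vector in the preinduced set. On the direct plates I'll count the isolated colonies, since their recurrence with a candidate, and not with vector, supports suppression.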